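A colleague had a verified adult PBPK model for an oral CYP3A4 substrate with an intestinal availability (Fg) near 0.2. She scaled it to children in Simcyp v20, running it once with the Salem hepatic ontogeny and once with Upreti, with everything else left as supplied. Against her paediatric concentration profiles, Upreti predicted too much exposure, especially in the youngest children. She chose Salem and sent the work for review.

The choice is premature, because her runs differ in two organs. Salem comes with a maturing intestinal CYP3A4 curve, whereas Upreti comes with no intestinal ontogeny. At this Fg, exposure varies almost inversely with gut activity, so too little gut enzyme can roughly double predicted AUC and discredit a reasonable liver function.

She should record the intestinal settings, then run each hepatic profile with three explicitly entered gut curves: maturing, flat and a copy of the Upreti hepatic parameters. CYP3A5 ontogeny stays fixed. Exporting abundances, Fg and clearance by age will confirm what changed.

For AUC, Cmax and trough, she should calculate FE = predicted/observed and regress it on age. The preferred combination has a slope near zero and a low absolute average fold error, 10^mean(|log10 FE|). Up to 2 is acceptable and up to 1.25 is good.

Upreti in both organs may remove most of the excess, but support is thin and results differ between labs, so her own profiles must decide. If the better liver function changes with the gut curve, these data cannot identify hepatic maturation.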